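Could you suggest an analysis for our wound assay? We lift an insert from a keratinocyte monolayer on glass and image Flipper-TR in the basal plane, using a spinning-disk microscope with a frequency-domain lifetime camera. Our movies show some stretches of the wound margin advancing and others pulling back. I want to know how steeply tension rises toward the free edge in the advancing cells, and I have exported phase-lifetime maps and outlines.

Your section, like a point scanner's, probably catches longer-lifetime unadhered membrane at the outline. Expect a 1–2 µm high rim even at withdrawing edges, which would inflate an edge-minus-interior value.

Bin lifetime every 0.5 µm by distance d from the free edge. Find where the pooled retracting profile flattens, probably at 2–3 µm, and discard that width everywhere. In advancing cells, fit τ(d) = a − G·d from there to about 10 µm and report G. This window is untested on your setup, so confirm that retracting stretches give slopes near zero.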